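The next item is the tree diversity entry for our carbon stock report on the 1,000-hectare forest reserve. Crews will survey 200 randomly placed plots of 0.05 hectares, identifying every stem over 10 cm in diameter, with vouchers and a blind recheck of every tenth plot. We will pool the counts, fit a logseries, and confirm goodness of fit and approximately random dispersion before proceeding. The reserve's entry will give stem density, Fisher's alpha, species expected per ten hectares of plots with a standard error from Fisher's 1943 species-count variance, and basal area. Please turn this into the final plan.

Our 200 plots total ten hectares, so the species figure applies to the area we actually survey and needs no extrapolation. It describes scattered plots, as the wording says, and a contiguous ten-hectare block might well hold fewer species.

The standard error deserves a closer look, because Fisher's variance can seem suspiciously small. For a large sample it approaches alpha times the natural log of two. With an illustrative alpha of 50 and 5,000 stems, we would expect about 231 species with a standard error near six, whereas treating the species count as Poisson would give about fifteen. The larger figure, though, allows the species' underlying abundances to be drawn afresh, as if we were visiting a different forest each time. We are describing this one reserve. If we laid out new plots, the common species would turn up again and only the scarce ones would come and go, which is the variation Fisher's formula describes.

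Surveying most of the reserve would undermine that calculation, since we would begin to run out of unseen trees, but we cover only 1%. Letting the stem total vary between surveys should also add little, because richness grows only logarithmically with it. Clumping is the more credible risk, as it could make the error too small, but we already check dispersion and the logseries fit before proceeding. Those checks have limited power for rare species, so the error remains approximate, though many small, scattered plots help. Vouchers and blind rechecks address misidentification, and density and basal area do not depend on the model.

We will go ahead as written, surveying the 200 random plots, identifying every stem over 10 cm and rechecking every tenth plot blind. Once the pooled counts pass the fit and dispersion checks, we will report stem density, Fisher's alpha, expected species per ten hectares of plots with Fisher's 1943 standard error, and basal area.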